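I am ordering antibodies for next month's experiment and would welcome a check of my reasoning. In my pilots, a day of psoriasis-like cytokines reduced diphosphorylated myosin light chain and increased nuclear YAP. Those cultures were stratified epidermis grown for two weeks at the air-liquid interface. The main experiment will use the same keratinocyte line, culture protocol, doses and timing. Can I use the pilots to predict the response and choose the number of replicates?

You can use them for both. Predictions go astray when monolayer results are applied to layered tissue, because these cytokines can push myosin phosphorylation in opposite directions in the two. Your pilots were already stratified and match the planned cultures, so expect another reduction.

Run an ordinary power calculation using the variation between independent pilot cultures and a conservative estimate of the decrease. Include untreated inserts in every batch, keep fixation and imaging consistent, and report the treated/control ratio of background-subtracted intensity. Count independent cultures as your replicates and proceed as planned.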